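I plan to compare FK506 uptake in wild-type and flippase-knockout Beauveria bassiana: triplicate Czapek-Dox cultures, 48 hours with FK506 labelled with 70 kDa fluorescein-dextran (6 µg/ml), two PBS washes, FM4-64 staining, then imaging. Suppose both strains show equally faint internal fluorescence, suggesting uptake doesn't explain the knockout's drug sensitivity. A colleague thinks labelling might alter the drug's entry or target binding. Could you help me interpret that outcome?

That outcome would not rule out a difference in FK506 uptake. Your colleague is right, because this label would dominate the drug's behaviour.

FK506 is a lipophilic molecule of about 0.8 kDa that can cross membranes. You would be attaching it to a water-soluble polymer nearly ninety times its mass. The conjugate would pass poorly through the fungal wall and could not diffuse across the plasma membrane. Any that entered by endocytosis would go to endosomes and vacuoles, where acidity dims fluorescein and the drug is kept away from its cytosolic partner, FKBP12. Whether it can still bind that partner hardly matters if it cannot reach it.

You would therefore expect both strains to be faint even if they accumulated very different amounts of free FK506. The signal could be autofluorescence, a little endocytosed conjugate or traces of free dye. FM4-64 would outline the endocytic compartments, but would not tell you where unmodified drug goes.

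I'd expose both strains to unlabelled FK506 over a short time course, before growth inhibition separates them, and measure cell-associated drug by LC-MS/MS. Normalise to biomass and include a cold, time-zero sample to estimate surface binding. If you need images, use a small fluorophore, include a dye-only control, and first confirm that the conjugate still inhibits the knockout more than the wild type.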